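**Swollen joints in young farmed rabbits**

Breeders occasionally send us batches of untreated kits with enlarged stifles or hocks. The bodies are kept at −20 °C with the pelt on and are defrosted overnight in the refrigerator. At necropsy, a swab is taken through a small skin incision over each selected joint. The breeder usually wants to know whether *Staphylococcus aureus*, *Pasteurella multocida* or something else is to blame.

The incision passes through furred skin that has been frozen and thawed. Its bacteria, which can include *S. aureus*, may have spread and multiplied, and a quick flame alone can leave enough to mimic infection.

1. Work on the limbs before the abdomen, to keep gut flora away.
2. **Sample an outwardly sound opposite joint first.** Considerable contamination persists despite preparation, and this control helps reveal it. Follow with the two worst joints.
3. **Treat each cleaned site with 70% alcohol**, reaching the skin, to kill organisms that heat misses.
4. Let the fur dry completely and remove alcohol supplies, since both catch fire readily. Flame carefully for 2–4 seconds.
5. Use a fresh sterile blade and touch only the joint lining with the swab, to avoid collecting survivors. Submit it that day in Amies medium and note any lesions.
6. Give most credit to substantial pure growth from diseased joints. Species equally frequent in controls may be contaminants or reflect hidden infection, which histology helps distinguish.
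7. Count the proportion of mixed cultures in every batch, because this practice rests on sparse evidence from pigs. If it stays high, consider aspirating freshly euthanized kits.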